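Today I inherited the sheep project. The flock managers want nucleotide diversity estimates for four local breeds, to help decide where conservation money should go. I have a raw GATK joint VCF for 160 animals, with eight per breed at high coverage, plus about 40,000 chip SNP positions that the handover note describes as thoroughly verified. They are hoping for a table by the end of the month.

Diversity sums over every SNP I accept, so false calls will inflate it, perhaps unevenly among breeds. I could feed the chip list straight into variant quality score recalibration, but "verified" only tells me that the variants exist. If our reads are strand-biased or mismapped at some of them, I'd be teaching the model to like junk. Then, by demanding 99.9% of those sites back, I'd be setting the bar at junk level too.

So my first job is to extract our records at those positions and throw out anything with QD < 2, FS > 60, MQ < 40 or SOR > 3. I'll inspect the histograms and tally what's left. That subset becomes both training and truth, at prior 13, for recalibrating the untouched VCF at 99.9%.

I can't assume the gain in sheep, as the evidence is slim. I'll see whether breed clusters and linkage disequilibrium decay resemble those from hard-filtered calls in the deep animals, and tighten the tranche if they look noisier. After that I can calculate diversity per callable base.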